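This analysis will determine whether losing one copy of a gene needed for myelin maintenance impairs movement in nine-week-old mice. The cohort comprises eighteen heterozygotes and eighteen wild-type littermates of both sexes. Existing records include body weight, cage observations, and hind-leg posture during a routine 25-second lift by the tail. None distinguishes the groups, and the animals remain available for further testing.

Hindlimb closure in mild neuropathy can take several minutes to emerge, while wild types typically maintain their spread for a full six. The existing posture records will therefore be treated as inconclusive.

Subject to ethical approval, every mouse will undergo one filmed, continuous six-minute tail suspension. Sessions will end early for distress, and these will be reported by genotype.

A masked assessor will measure the angle formed by the two heels and the tail base every ten seconds, excluding twisting and climbing. The primary outcome will be each animal's mean at 4–5 minutes, compared between genotypes with a 95% confidence interval. Secondary outcomes will be the 1–2 minute mean and the late-minus-early difference.

The sampling rule is unvalidated and the windows have limited support, so angles will also be displayed by minute. Widespread closure in wild types will prompt a review of equipment and strain.

Late narrowing in heterozygotes will be checked against rotarod performance and nerve conduction. A null finding will be reported with age and duration and will not exclude neuropathy.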